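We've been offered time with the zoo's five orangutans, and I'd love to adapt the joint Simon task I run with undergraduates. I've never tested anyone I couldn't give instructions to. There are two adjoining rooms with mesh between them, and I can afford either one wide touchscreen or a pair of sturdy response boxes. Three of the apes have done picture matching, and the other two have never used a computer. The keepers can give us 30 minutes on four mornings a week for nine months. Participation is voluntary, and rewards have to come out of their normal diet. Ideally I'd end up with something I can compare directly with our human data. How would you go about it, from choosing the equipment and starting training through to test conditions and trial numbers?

I'd buy the boxes, one per room, with an ordinary monitor centred out of reach, so each ape controls one response.

Spend two months shaping presses, starting with the experienced three, then three teaching each to press for one colour and withhold for another, presented centrally. Reward both with diet pieces, and require 85% over two sessions.

Use the remaining months for lateral stimuli in counterbalanced joint, solo and passive partner sessions. Aim for 40 to 60 trials per session and 400 per condition per ape, half compatible. Run the standard two-button task last to avoid carryover.

Retrain any ape that stops withholding, since always pressing when alone scores 50% on compatible and incompatible trials alike, making a joint effect look social. With proper withholding the effect may appear solo too, though evidence is mixed, so check each ape.

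Analyse reaction times within individuals, since perhaps only three will finish. A keeper can partner if pairing fails. Finally, rerun undergraduates on the same apparatus without instructions for a direct comparison.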